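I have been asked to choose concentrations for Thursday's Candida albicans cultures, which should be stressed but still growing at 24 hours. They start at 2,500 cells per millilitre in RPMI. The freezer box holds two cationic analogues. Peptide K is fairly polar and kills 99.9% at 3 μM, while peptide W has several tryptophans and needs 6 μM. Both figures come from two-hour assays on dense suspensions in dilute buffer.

My first thought is 30 and 60 μM, allowing tenfold for the medium. But that assumes both peptides lose the same amount of activity, and buffer potency tells me nothing about that.

W is the likelier to keep working in salt. It will also face far fewer cells for twelve times as long, and it only has to hold back growth. Those advantages could cancel its salt penalty, leaving 6 μM almost fully inhibitory. Then 60 μM would give me an empty flask. K could lose so much activity that strong inhibition takes around thirty times its buffer figure. The apparently weaker peptide may therefore need much the smaller dose.

I will start by checking whether each still kills in phosphate-buffered saline. If the circular dichroism instrument is free, I will also look for helicity rising with salt, which would support tolerance.

Next I want an XTT pilot with twofold dilutions from about 0.4 to 100 μM, in RPMI, at 2,500 cells per millilitre for 24 hours. I will find the concentration that cuts each signal by 90%, take a quarter to a half of it, and adjust from the curve to get enough cells.

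If there is no time, I will use a quarter to a half of W's buffer value, or 1.5 to 3 μM. For K, I will use 8 to 15 times its value, or 24 to 45 μM. I must label these as guesses, since the evidence behind them is slim and composition does not prove tolerance.

Either way, a dilution plate goes into the incubator on Thursday too. I will accept samples only if they show substantial growth, less than the controls, with mostly intact membranes. If anyone later switches to dense cultures, biofilms or plasma, I will need new doses.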